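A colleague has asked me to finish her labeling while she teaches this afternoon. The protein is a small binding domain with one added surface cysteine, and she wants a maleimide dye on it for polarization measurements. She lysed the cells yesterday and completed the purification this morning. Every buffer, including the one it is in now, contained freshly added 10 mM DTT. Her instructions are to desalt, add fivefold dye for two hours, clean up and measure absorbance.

The detail that matters is the fresh 10 mM DTT, present from lysis until now. Trouble with these constructs arises when they sit without reductant and the exposed cysteines join into disulfide dimers. TCEP may not reopen those, and extending the reaction to compensate can put dye on lysines. This sample is a day old and has been kept strongly reducing throughout, so it has had no such opportunity. I have no reason to screen reductants or add another reduction, and I will follow her instructions as written.

My attention belongs on the desalting, since any DTT carried through will consume maleimide. I will equilibrate the column in reductant-free buffer at pH 7.4, stay within its recommended load volume and leave the trailing fractions behind. The dye will be dissolved and waiting so that I can add the fivefold excess as soon as the protein elutes.

After two hours at room temperature, I will remove free dye and read the spectrum, expecting roughly one dye per molecule. Then she can begin her usual probe checks.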